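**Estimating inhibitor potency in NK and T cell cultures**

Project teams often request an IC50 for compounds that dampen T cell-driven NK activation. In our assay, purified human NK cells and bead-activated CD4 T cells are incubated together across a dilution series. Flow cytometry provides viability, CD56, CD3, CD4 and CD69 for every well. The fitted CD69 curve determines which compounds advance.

The natural first move is to gate CD3−CD4−CD56+ cells and fit their CD69 values. However, NK cells can collect CD3 from activated T cells, sometimes a third or more of them, and most may be CD4-dim by day three. The gate probably drops those that made contact. If a compound alters contact, that loss could vary with dose and distort the IC50. Steps 2 and 5 matter most.

1. Assess NK purity, because stray T cells would be labelled too.
2. **Label the NK cells before they meet the T cells.** Use 5 µM CFSE for 10–15 minutes at room temperature, quench, and wash well. Reduce the concentration if viability or spillover is troublesome, and reserve the FITC channel for the dye.
3. Seed NK-only and mixed wells from that batch so that they are comparable. Add unlabelled NK wells to reveal dye effects and unlabelled T-only wells to reveal background.
4. Collect with EDTA and pipetting to break up cell pairs, then apply the panel.
5. **Use live CFSE-positive singlets as the denominator at every dose.** Draw the boundary between labelled and unlabelled populations. Verify CD56, and keep CD3-positive and CD4-dim events, since these include real NK cells.
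6. Examine the labelled CD3-positive events. Expect single-cell scatter and far less CD4 than on T cells, whereas wide pulses with full T cell brightness suggest conjugates. T-only wells should contribute almost nothing. In longer assays, make sure division has not erased the dye separation.
7. Record the fraction f that conventional gating would reject for each donor and dose. The resulting error is f × [P(retained) − P(excluded)], with P the percentage expressing CD69.
8. Fit the IC50 to the dye-gated values, then compare it with the conventional fit. This check matters because the evidence covers few donors, only CD3 transfer has been imaged, and the activation bias is inferred.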